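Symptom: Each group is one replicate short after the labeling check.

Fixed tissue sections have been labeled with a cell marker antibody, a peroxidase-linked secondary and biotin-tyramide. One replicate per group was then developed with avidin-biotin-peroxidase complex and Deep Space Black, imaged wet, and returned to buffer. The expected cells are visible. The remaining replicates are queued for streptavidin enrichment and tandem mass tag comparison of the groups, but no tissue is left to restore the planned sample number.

Cause: The imaged tissue has been counted as spent, although it can still be analyzed. Hot detergent probably strips off avidin and exposes the covalently bound biotin again. Going from four replicates to three needlessly makes a two-group 95% confidence interval roughly 30% wider.

Remedy: Return the developed sections to the queue as separate samples. Extract every replicate by sonicating in 50 mM triethylammonium bicarbonate with 4% SDS and 1% deoxycholate, then heating for one hour at 99 °C. Clarify, equalize input, reduce and alkylate. Halve the SDS concentration, enrich on streptavidin, wash and digest on the beads. Assign channels randomly and log staining status.

Verification: Developed samples should fall within their own groups on a principal component plot and a clustered heatmap. Examine unnormalized totals too, and compare developed-to-undeveloped log ratios with ratios among undeveloped replicates. If a consistent shift exceeds that scatter, model it or exclude the affected samples.

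Limits: The evidence is narrow and comes from mouse brain. Compare stained and unstained material yourself before using another chromogen, permanently mounted sections, milder lysis or far less tissue.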